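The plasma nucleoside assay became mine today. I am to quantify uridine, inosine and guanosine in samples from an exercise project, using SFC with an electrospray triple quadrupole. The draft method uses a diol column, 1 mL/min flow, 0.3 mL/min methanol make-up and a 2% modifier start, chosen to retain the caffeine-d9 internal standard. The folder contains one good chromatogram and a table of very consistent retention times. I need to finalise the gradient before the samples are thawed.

That table tells me the chromatography repeats, but I will be reporting areas, and it says nothing about those. With a 2% start, the standard emerges while the eluent is nearly all CO2. Electrospray can pulse under those conditions, and the make-up pump is no guarantee against it.

The cost would fall on all three nucleosides. For independent errors, the ratio's relative standard deviation (RSD) is about √(RSD(analyte)² + RSD(standard)²). Supposing uridine repeats to 5% and the standard to 15%, normalising leaves me with about 16%.

My first job is a scout to 50% modifier on the hybrid-silica diol at 40 °C, using 20 mM ammonium formate in methanol. I will subtract the gradient delay from the earliest nucleoside's retention time and look up the programmed composition at that moment.

Then comes the decision that matters most, which is to start just a few points under that composition. If it is 14%, I start at 10%. Keeping caffeine on the column longer is a poor reason to measure it in an unsteady spray.

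Next I will make about six injections of spiked plasma extract at the new start and six at 2%. I want separate RSDs for the standard's raw area, each nucleoside's area and each ratio. Scatter limited to early peaks would suggest pulsing, particularly if a UV trace shows steady areas for them.

Last, the early nucleosides must remain resolved, and the standard must stay clear of the solvent front. If it lands in the front, or the ratios are noisier than the raw analyte areas, I will switch to labelled uridine. It needs the label because plasma contains uridine.

I cannot promise how much this will help. The evidence is limited to early work on a single system, and some columns hardly show the problem, so my start stays provisional until the replicates are in.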